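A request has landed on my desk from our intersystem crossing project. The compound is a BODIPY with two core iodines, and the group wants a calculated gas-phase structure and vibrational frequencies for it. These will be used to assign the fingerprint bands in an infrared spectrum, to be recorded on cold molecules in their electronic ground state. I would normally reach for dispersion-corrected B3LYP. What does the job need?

Iodine on a BODIPY core makes me think about excited states. B3LYP describes the lowest bright singlets of these dyes well but puts the iodine (n,π*) states over 1 eV too low, because those excitations move charge from iodine to the ring. That matters when modeling triplet formation, since they and the C–I σ* states supply the strong spin–orbit coupling.

These molecules, though, stay in their electronic ground state. The structure is a minimum on the ground-state surface, the frequencies come from its curvature, and the infrared intensities come from changes in the ground-state dipole. No electronic excitation energy enters any of those calculations, so an underestimated charge-transfer excitation has no route into my answer. My normal procedure is the right one.

First, I'll build the neutral molecule as a closed-shell singlet and set up dispersion-corrected B3LYP with the dhf-TZVP basis and its iodine pseudopotential.

Second, I'll optimize the geometry with the convergence settings and integration grid I always use for vibrational work.

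Third, I'll compute harmonic frequencies and infrared intensities at that same level, since the frequencies are meaningful only at a stationary point of the surface being used. As in any frequency job, a minimum has no imaginary modes.

Fourth, I'll apply our customary frequency scaling, which allows for harmonic values generally running a little high, and broaden the lines to the instrument's resolution.

Fifth, I'll assign the bands by position and relative intensity, looking at the atomic displacements to describe each mode.

The group will get coordinates, a simulated spectrum and a table of assignments. I'll submit the B3LYP optimization and frequency job today.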